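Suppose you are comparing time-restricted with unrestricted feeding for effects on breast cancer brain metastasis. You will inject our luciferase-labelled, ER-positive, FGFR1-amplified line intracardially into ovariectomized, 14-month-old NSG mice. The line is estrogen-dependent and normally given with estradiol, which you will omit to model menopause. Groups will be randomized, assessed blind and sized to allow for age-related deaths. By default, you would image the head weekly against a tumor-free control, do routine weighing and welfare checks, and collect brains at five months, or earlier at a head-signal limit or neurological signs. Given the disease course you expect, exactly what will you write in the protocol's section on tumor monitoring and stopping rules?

We start with where the cells go. From the left ventricle, only a minority reach the brain, while the rest lodge in marrow, adrenals, liver and elsewhere, with little immune clearance in NSG mice. Omitting estradiol removes its urinary complications and should slow growth, but can we count on it to keep those other deposits dormant? FGFR1 amplification can support growth under estrogen deprivation, marrow supplies FGFs, and ovariectomy increases bone turnover. Five months leaves time for escape, although how often is a guess.

A mouse could therefore develop a painful femoral lesion or a large abdominal burden while below the head limit and neurologically normal. Routine weighing would not reliably catch this, since tumor or ascites can mask wasting, and we might blame weight loss on age or restricted feeding. Randomization and spare animals do nothing for that suffering. The luciferin already circulates everywhere, so seeing the whole animal costs little.

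Missed extracranial disease is too plausible to keep the default, so we widen both the monitoring and the stopping rules, with these proposed limits for veterinary approval:

"Brain and extracranial metastases, particularly in bone, may develop with variable latency. We will image the whole body weekly, dorsally and ventrally, against a tumor-free control, recording head, trunk and limb signals separately. Mice will be checked daily for gait, limb use, pain, breathing and abdominal distension, and weighed and condition-scored twice weekly at the same point in the feeding cycle.

"We will euthanize at five months, or earlier for any of the following: head or extracranial signal reaching instrument-specific limits fixed with the veterinarian before injection; neurological signs, including hindlimb weakness; suspected fracture or inability to bear weight; lameness or pain persisting for 24 hours despite analgesia; labored breathing; marked abdominal distension; inability to eat, drink or urinate; 20% weight loss from the pre-injection baseline; or body condition of 2 out of 5 or less. Brains will be collected at every endpoint, with the time and reason recorded so that extracranial removals are treated as competing events."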